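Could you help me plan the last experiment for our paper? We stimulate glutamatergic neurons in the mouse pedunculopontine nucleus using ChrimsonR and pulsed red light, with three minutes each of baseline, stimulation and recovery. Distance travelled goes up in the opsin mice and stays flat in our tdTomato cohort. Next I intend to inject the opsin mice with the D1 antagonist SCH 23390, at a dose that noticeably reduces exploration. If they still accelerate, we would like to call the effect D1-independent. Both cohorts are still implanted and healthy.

Give SCH 23390 to the tdTomato mice as well, and put them through exactly the same illumination. Your conclusion rests on the opsin mice outpacing those animals. A flat response without the drug does not establish a flat response with it, because a drug that suppresses activity can alter how mice react to light delivery. You could block the circuit effect completely and still see acceleration. Baseline and recovery periods would give no warning, since neither contains any light.

At the bench, give every mouse vehicle and antagonist on separate days, counterbalancing the order and allowing a washout. Keep your three phases, and equalise power and laser experience across cohorts. Cover the fibre connections, and consider an additional drugged session without light to see whether activity drifts upward by itself.

Begin the analysis by reducing each session to one number, Δ, the distance per minute during stimulation minus that during baseline. Leave it in absolute units, as the drug will shrink the denominator of any percentage. Then compare the tdTomato animals' Δ between treatments. Do not average their two sessions together, which could wash out the response you are looking for.

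Next, obtain S = mean Δ(ChrimsonR) − mean Δ(tdTomato) separately for vehicle and drug, each with a confidence interval. Whether the antagonist reduces the effect is answered by S(drug) − S(vehicle), the group × drug × phase interaction. Before starting, check from your pilot variability that the cohorts are large enough for that contrast.

You can write that an effect persists at this dose if S(drug) is reliably greater than zero. If both cohorts accelerate and the interval is wide, write that D1 dependence is undetermined. If the controls never get the drug, you must acknowledge that the light alone could explain the rise.

The artefact is documented only narrowly, with a different antagonist, and covering the connections is an untested remedy. Let your own controls establish its size.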